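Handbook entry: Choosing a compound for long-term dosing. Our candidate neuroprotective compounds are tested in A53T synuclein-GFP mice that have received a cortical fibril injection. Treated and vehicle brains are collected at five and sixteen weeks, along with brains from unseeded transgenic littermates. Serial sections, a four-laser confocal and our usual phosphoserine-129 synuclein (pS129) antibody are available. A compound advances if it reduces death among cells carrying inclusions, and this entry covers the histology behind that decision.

1. Define inclusions by GFP, keeping pS129 hidden while choosing fields and marking objects. Accept intense, compact or flame-shaped bodies, round or otherwise, often with cleared nuclear fluorescence. A small subset lacks pS129 and often occupies pyknotic cells, so requiring both signals removes the deaths we want to count. A compound that merely changed phosphorylation could then look protective.

2. Fix size and intensity thresholds on the unseeded littermates, so that diffuse somatic GFP and presynaptic puncta fail to qualify.

3. Collect stacks of DAPI (405 nm), native GFP (488 nm), a cell marker (561 nm) and pS129 (640 nm). Alternate NeuN, GFAP and Iba1 on adjacent sections to identify neurons, astrocytes and microglia.

4. Match somatic inclusions to nuclei in three dimensions, because projections can pair them with a neighbor. Score pyknosis, pS129 and cell type independently. Retain unlabeled cells, since dying cells may lose markers.

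5. For each mouse, divide pyknotic inclusion-bearing cells by all GFP-defined inclusion-bearing cells, then split by pS129 status and cell type. Astrocytes may hold most inclusions by sixteen weeks and can last months, whereas neurons typically last about a week after forming one. A low pooled fraction can therefore conceal heavy neuronal loss.

6. Verify the calls, particularly those without pS129. Anti-GFP in another channel excludes autofluorescence, ubiquitin or X-34 supports aggregation, and TUNEL or cleaved caspase-3 supports death. X-34 needs separate sections because it overlaps DAPI.

7. Compare compound with vehicle within each cell type and time point before advancing it, because a shift toward astrocytic hosts can mimic protection.

These expectations come from one strongly overexpressing line, and the link between absent pS129 and pyknosis is qualitative and unexplained. Use the split in step 5 to check it in both treatment groups.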